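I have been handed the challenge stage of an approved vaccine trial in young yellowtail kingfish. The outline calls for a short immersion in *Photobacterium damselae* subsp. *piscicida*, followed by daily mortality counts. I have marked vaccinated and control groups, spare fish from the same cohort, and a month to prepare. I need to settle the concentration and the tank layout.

My instinct is to increase the dose until enough controls die. But undamaged skin and mucus seem to keep this organism out, so even 10⁷ CFU/mL could leave me with a few scattered deaths. I need a standard entry site first.

Once I know our approval covers it, I will have a blinded operator give each anesthetized fish one 1–2 mm tail cut, followed promptly by a two-minute bath. That should make deaths track dose. Support for this is slim, so three weeks ahead I will try tenfold steps from 10⁴ to 10⁷ CFU/mL on cut spares, about 20 per dose over two tanks, with intact fish alongside. I want 60–80% mortality.

As for housing, uninjured fish seldom pick this up from neighbors, so both groups can share every tank equally, which balances tank effects. Fresh cuts might raise that risk, so I need cut, sterile-bath controls in those tanks and on separate water.

My report must say that this model could miss protection acting at the skin.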